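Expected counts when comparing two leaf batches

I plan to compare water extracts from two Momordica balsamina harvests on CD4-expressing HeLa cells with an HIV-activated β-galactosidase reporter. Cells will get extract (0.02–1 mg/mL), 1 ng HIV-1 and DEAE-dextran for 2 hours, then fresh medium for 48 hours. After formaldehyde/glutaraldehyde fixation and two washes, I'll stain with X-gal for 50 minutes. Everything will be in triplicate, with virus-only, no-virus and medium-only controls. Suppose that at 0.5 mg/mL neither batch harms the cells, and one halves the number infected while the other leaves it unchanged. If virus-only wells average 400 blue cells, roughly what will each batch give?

Let's start with what this assay relies on. It was built for titrating virus and is readily used with clean, soluble drugs, so it assumes that an infected cell stays attached, makes working β-galactosidase and turns blue against a pale background. Does a crude leaf extract preserve that?

Cell survival is given, but leaf extracts contain polyphenols that can inhibit enzymes, so we might worry that infected cells would go unstained. If we follow the timing, though, the extract leaves after 2 hours, before the virus has integrated and induced the reporter. The enzyme is then made over the following two days in fresh medium, and we fix and wash twice before adding X-gal. Any inhibitor would have to persist through all of that. It would also have to suppress the enzyme strongly, because we are counting cells, and a somewhat paler cell still counts as one. That is very unlikely here. The same medium change and washes should remove leaf pigment that might obscure the blue.

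So we can expect counts to track infection: roughly 200 blue cells per well for the active batch and roughly 400 for the inactive one, with the no-virus and medium-only wells near zero.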